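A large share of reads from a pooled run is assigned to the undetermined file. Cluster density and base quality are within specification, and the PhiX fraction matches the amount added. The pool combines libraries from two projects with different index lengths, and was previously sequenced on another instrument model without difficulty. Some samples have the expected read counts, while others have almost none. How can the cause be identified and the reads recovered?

This is probably a sample sheet mismatch, recoverable without resequencing. Compare the top unknown barcodes in the demultiplexing report with the missing samples' indexes.

- If i5 appears reverse complemented, correct its orientation for those samples. This is likeliest, because instrument models read i5 in different directions.
- If short indexes appear with constant extra bases, demultiplex each project separately, masking surplus cycles with OverrideCycles in BCL Convert. Mask i5 entirely for single-indexed libraries.
- If the barcodes belong to other wells or kits, correct the assignments against the preparation records.

Rerun from the original BCL files, checking that shortened indexes remain unique across both projects and allowing zero mismatches if they are close. Resequencing is needed only if RunInfo.xml shows too few index cycles to distinguish samples, or the index reads failed.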